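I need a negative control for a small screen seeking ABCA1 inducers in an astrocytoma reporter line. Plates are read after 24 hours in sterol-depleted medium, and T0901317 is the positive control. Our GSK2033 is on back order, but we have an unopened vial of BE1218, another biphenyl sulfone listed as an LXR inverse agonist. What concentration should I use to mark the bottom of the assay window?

Test BE1218 in your line before making it a control. It may raise your signal, because it can partially activate the astrocytoma ABCA1 reporter that GSK2033 and SR9238 suppress, despite their common label and chemistry. Reports conflict, so your own measurement matters.

Run a dilution series up to 1 µM with vehicle and T0901317, scoring 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Only a clearly negative score qualifies it as a suppressing control. A positive score marks an inducer, which coactivator recruitment to LXRβ would support. Meanwhile, use vehicle as your baseline.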